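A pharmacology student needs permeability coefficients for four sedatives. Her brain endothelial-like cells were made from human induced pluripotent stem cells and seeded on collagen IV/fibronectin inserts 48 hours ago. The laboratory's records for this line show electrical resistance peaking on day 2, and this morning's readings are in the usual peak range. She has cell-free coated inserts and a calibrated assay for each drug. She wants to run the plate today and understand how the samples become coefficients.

A drug reaches the lower chamber by crossing cells or slipping between them, so the measurement is informative only when the junctions are tight. Testing at 48 hours fails with brain endothelial-like cells derived from mouse embryonic stem cells, which need about a week of daily feeding to seal. Her cells are human, and their resistance is already at its known peak. She should run the plate today.

The calculation follows from the way drug accumulates.

1. Confirm each insert's tightness as (resistance − blank resistance) × area, using the laboratory's acceptance limit for this line.

2. Add drug at concentration C₀ to the upper chamber of both cell-covered and cell-free inserts. Include a non-transported marker of similar size to reveal leaks.

3. Sample the lower chamber at several times. Multiply concentration by chamber volume to obtain the amount Q, adding back whatever earlier samples removed.

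4. Transfer is proportional to membrane area A and to the concentration difference. While the upper chamber remains nearly undepleted and the lower one dilute, that difference is about C₀. Thus dQ/dt = Papp × A × C₀, where Papp is the apparent permeability.

5. Fit the early, straight part of Q against time and rearrange to get Papp = (dQ/dt)/(A × C₀). Using nmol/min, cm² and nmol/cm³ gives cm/min. Treat the cell-free inserts the same way to obtain Pblank.

6. The drug crosses the cells and the filter in succession, so their resistances to transport add. Each is the reciprocal of a permeability, which gives 1/Pe = 1/Papp − 1/Pblank for the cell layer alone.

7. Compare Pe across replicate inserts, treating values cautiously when Papp approaches Pblank, because the filter then dominates.

Her usual schedule needs no change. Waiting a week could carry these cells well past their best.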